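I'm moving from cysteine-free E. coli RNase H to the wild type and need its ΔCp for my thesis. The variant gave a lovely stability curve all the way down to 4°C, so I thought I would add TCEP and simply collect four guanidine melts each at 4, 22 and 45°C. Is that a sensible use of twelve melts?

Spread them out as duplicates at 8, 15, 25, 33, 40 and 47°C, equilibrating cold samples overnight. Unlike your variant, the wild type shows a cysteine-dependent plateau in apparent ΔG below 15°C, even in TCEP. Its mechanism is unknown. Three temperatures would hide it and cost you roughly a quarter of ΔCp.

Fit the upper five using ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)] in kelvin, where ΔHs is the enthalpy at the most stable temperature, Ts. Admit 8°C only if it matches the extrapolation within replicate and prediction uncertainty. Otherwise, report it as excluded.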